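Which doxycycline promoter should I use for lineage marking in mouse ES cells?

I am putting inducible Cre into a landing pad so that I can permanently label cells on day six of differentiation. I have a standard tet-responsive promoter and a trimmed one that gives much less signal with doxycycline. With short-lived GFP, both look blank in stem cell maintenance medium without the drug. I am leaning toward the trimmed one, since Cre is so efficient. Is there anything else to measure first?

Measure the off state during those six days of differentiation. That is when stray Cre would label the wrong cells, and neither of your observations covers it.

Trimming can remove sequences that keep a promoter quiet. The yeast example is GALL, which has roughly a fiftieth of GAL1's induced activity but more leak in raffinose, probably through losing a Gal4 site needed for Gal80 repression. That does not predict which of your promoters wins, so compare them directly.

Put one verified copy of each in the landing pad, driving GFP without the degron, because short-lived GFP misses slow leak. Read uninduced cells in maintenance medium and every differentiation medium, using your actual serum lot if you use serum. Subtract reporter-free cells at the same stage, then divide by the corrected, fully induced signal of the standard promoter. Choose the tightest one that responds well enough.

Afterward, count labeled cells in no-doxycycline Cre cultures on day six and at harvest, since invisible expression can still cause recombination. If there are too many, add a second gate such as CreERT2.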